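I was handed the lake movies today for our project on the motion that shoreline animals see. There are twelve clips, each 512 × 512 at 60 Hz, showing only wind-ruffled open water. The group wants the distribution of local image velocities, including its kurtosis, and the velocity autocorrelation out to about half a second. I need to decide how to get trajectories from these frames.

Ordinarily I would run a Kanade-Lucas-Tomasi tracker with its 31-pixel window and three pyramid levels, perhaps shrinking the window for locality. But small patches can confuse one changing ripple with another, and coarse levels admit faraway matches. Those leaps would fatten my tails and weaken my correlations.

I'll therefore go up to 129 × 129, pooling many ripples, and down to one level, keeping the search close. I'll also allow 8 pixels of forward-backward error, since 0.25 could discard most tracks.

I'll seed minimum-eigenvalue features on many frames, follow each for 32 frames both ways, and difference the positions. I must subtract the pooled mean velocity, as individual track means would create false anticorrelation.

These settings have only qualitative support, so first I'll try widths of 31, 65 and 129 on one clip, checking overlays, spikes and survival. A narrower window has to be equally free of leaps to earn its place. My write-up should mention that fine motion is smoothed, overlapping windows are dependent, and surviving tracks probably understate variance and kurtosis.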